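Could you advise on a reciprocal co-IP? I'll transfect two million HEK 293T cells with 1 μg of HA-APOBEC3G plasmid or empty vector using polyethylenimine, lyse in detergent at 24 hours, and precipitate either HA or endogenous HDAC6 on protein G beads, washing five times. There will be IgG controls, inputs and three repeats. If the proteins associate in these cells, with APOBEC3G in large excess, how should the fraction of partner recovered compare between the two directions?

The HA precipitation should recover a much larger fraction of input HDAC6 than the HDAC6 precipitation recovers of input APOBEC3G, assuming similar antibody efficiencies and enough anti-HA to capture most of the bait.

The same complexes represent a substantial share of the scarce protein but only a small share of the abundant one. For illustration, with a 50-fold excess and one-to-one binding, 20% of HDAC6 corresponds to just 0.4% of APOBEC3G. Overexpression could promote binding that is rare at natural levels, but your question concerns these transfected cells, so that leaves the prediction intact. Quantify each partner against its own input, and expect a low percentage of APOBEC3G in the HDAC6 precipitate.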